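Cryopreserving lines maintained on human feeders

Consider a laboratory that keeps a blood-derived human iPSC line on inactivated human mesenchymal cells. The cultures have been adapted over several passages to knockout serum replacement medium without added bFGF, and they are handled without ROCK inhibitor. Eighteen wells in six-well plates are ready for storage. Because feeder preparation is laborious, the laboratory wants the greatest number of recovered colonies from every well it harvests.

Freeze such cultures as Accutase-dissociated single cells, and recover them without added bFGF. The traditional preference for collagenase clumps reflects the fragility of isolated cells, but it does not hold in every culture system. On mesenchymal feeders, a large number of cells with individually poor prospects can found more colonies than a small number of clumps. Added bFGF reduces that recovery.

Each PBS-rinsed well receives 1 ml of Accutase at 37°C until it disperses readily, initially for about nine minutes. The cells are gently separated, diluted with about 4 ml of medium, strained, counted, and centrifuged for five minutes at about 200 × g. They are frozen by a standard DMSO procedure at one well per vial and thawed onto fresh mesenchymal feeders.

As the evidence is sparse, a matched clump control should precede banking. Undifferentiated, alkaline phosphatase-positive colonies are counted in triplicate near day 12, and the mean is divided by the fraction of a harvested well plated. Karyotype and pluripotency markers also require confirmation. The advantage cannot be assumed for mouse feeders or feeder-free systems.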